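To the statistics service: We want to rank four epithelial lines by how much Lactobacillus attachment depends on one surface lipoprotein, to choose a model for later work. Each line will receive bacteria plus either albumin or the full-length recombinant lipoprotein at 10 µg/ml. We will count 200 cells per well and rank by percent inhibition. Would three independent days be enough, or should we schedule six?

The number depends on what your percentage measures. You are treating an intact linking molecule as a pure inhibitor. If it can fasten to both partners, it makes links as well as preventing them, and replication only sharpens your estimate of the net effect.

Your lipoprotein may rebind the lactobacilli and hold them on the epithelium. Inhibition would then be understated or negative, and a line that binds the protein well could rank last. Six days would not rescue that ranking.

Bridging by a full-length adhesin can multiply adhesion by ten or more, so schedule reagent validation first. Use flow cytometry, with antibody-only controls, to test tagged protein on intact bacteria and on each line. If it binds bacteria, trim the N-terminal region until you have a domain that binds host cells alone. Next, pilot that fragment, the full-length protein and albumin on the same plates at 0.1–10 µg/ml, extending upward if the fragment has not saturated a line. Calculate R as bacteria per cell divided by the albumin value, and inhibition as 100 × (1 − R). Base the ranking on the saturating fragment, and send us its day-to-day variation so that we can set the replicate number.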